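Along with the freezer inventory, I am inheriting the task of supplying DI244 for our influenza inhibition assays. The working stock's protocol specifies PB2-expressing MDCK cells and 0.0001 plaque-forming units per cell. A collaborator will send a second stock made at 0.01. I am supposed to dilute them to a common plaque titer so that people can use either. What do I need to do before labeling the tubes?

I can't call these interchangeable from titer. DI244 made at 0.0001 reaches normal plaque and hemagglutination titers while carrying much less DI RNA and suppressing over tenfold less. I need to compare their interference directly.

After equalizing plaque titers, I'll add 125 μL of each per million ordinary MDCK cells, in replicate, with medium-only controls. The standard virus goes in at multiplicity 0.01, because at 10 a weak stock could pass for a good one. At 24 hours I'll collect the medium and plaque it on ordinary MDCK cells.

The collaborator's stock has to suppress strongly to serve as a reference. If neither does, neither is cleared. If both suppress strongly and equally, and I can still count virus, titer will do for matching them until the seed or process changes.

If ours is weaker beyond assay variation, I'll know the titers mislead, though not why. Even normal DI RNA won't save it. I'll replace it with a batch made at 0.01, harvested at peak titer and passed through this same assay.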